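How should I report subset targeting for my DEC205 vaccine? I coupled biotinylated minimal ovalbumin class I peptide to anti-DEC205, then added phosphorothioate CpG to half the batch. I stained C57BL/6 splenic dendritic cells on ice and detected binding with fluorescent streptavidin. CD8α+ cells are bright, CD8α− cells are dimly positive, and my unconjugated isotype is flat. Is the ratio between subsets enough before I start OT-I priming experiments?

No, because that ratio can mix three kinds of binding. This peptide can bind both subsets itself, even on ice. CD8α+ cells then show antibody plus peptide binding, CD8α− cells shift too, and DEC205 blockade is incomplete. CpG adds another route and can make targeted and isotype conjugates look nearly identical. Your bare isotype detects neither problem.

1. Compare cargo-free antibody, each conjugate and similarly loaded isotype conjugates on both subsets. Use detection that also sees the cargo-free antibody.

2. Titrate each across roughly 0.3–120 nM and stay below saturation. Coupling can move saturation from around 10 to 90 nM, so try 30 nM first.

3. Run the competition, which matters most. Fifteen minutes before staining, add 100 µg/ml unlabelled anti-DEC205, 15 µM free unbiotinylated peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide. Test them individually and in combination, since routes can mask each other.

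4. From each subset's median fluorescence, calculate fraction blocked = (unblocked − blocked)/(unblocked − background). The fractions needn't total one. With peptide-mediated binding, free peptide should remove most isotype-peptide staining but only part of the targeted staining.

5. If so, rebuild with a longer peptide or, better, genetically fused full-length ovalbumin. Verify that DEC205 blockade now eliminates staining and that the matched isotype sits near background. Recheck after attaching CpG, which can bring off-target binding back.

6. Compare uptake and priming in vivo with the matched isotype, as staining predicts function poorly. With minimal peptide and CpG, the isotype can even prime better. With fused antigen and CpG, targeting can improve priming despite similar uptake.

The binding evidence is mostly qualitative and limited to one mouse system, so measure your own shifts and don't assume other epitopes behave alike. Nobody has identified the peptide's binding partner here, although surface MHC class I is plausible.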